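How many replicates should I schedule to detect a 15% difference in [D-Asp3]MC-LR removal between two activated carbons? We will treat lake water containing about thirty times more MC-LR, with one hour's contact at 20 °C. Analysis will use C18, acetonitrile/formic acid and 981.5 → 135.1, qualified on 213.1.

Before counting jars, notice that one peak will stand for one minor component of a family. Relatives that travel with it add to its apparent amount, and replication cannot average them away. Antibody fragments purified from bovine plasma have this trouble: light chains of similar size can sit inside a neat product peak.

Your peak could likewise overstate the analyte both before and after treatment. You would measure removal of a mixture, with an error in either direction depending on what each carbon retains.

The known intruders are dmAdda isomers, which lack an Adda backbone methyl, can accompany MC-LR, and can match your analyte's retention and ion ratio.

Run a pilot quantifying on 981.5 → 539.3 and qualifying on 375.2, with the peak resolved from [Dha7]MC-LR, which shares that quantifier. Follow the dmAdda forms on 553.3 and 361.2. These ions are weaker, so concentrate the treated samples if they approach the quantitation limit. Then calculate your replicate number from the variation between pilot jars on 539.3.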